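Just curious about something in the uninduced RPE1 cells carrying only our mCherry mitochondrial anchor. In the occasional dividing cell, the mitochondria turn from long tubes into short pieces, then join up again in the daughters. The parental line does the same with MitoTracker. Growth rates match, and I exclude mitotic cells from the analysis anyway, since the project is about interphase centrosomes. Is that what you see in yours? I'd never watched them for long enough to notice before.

Yes, that's normal behaviour for RPE1 and other cultured mammalian cells. Mitochondria fragment as cells enter mitosis, largely because mitotic kinases, including CDK1 with cyclin B, promote the activity of the fission protein Drp1. The short pieces are thought to be easier to share between the daughters, and they fuse back into tubes as the cells exit mitosis and spread out.

Seeing the same thing in the parental line, with matching growth rates, is good reassurance that your anchor isn't causing it. Since you already exclude mitotic cells, I'd carry on with the centrosome work as planned.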